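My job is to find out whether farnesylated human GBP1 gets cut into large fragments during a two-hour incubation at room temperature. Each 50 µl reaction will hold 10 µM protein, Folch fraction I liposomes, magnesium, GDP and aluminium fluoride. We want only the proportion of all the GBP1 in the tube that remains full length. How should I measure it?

Sensitivity needn't worry me, since 3 µl contains about 2 µg of protein. I do notice that this protein can assemble on or off membranes, which misleads any assay that takes assembly for binding. With Folch it can form mostly free discs and stacks, even given phosphatidylserine or PI(4,5)P2, whereas polar brain extract or 25% cholesterol supports binding. Findings are mixed, so a claim about coats would need checking.

But I'm counting intact chains throughout the tube, and SDS dissolves coats and polymers alike. I'll keep the lipids, mix well, and take equal aliquots at zero and two hours. Then I'll boil them in sample buffer and compare the full-length bands on a Coomassie gel.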